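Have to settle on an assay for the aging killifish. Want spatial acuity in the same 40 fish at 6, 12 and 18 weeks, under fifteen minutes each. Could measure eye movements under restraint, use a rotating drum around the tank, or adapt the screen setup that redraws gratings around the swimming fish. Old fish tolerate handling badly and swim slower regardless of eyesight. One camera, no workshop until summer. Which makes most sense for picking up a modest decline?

I'd adapt the screen setup. It avoids restraint and holds spatial frequency steady as the fish moves, which a drum can't.

1. Use a small, shallow tank with the camera overhead, transferring fish in water and allowing five minutes to settle.
2. Run about sixteen 30 second trials, concentrated near threshold, reversing direction midway.
3. Score the proportion of turns following the grating, so slow swimming counts less against them.
4. Include coarse gratings and blanks. A fish failing the coarse grating is unscorable for acuity.

Pilot young and old fish twice each, checking that retest variation is smaller than the decline you expect. If old fish barely follow, use restrained eye movements in separate cohorts at each age. Start with spares, since some won't reach 18 weeks.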